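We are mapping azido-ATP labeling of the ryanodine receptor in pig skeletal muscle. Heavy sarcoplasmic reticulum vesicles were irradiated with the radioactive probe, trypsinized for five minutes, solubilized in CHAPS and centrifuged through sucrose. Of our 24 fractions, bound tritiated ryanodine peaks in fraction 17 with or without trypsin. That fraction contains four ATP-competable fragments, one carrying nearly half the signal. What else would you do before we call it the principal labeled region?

I would look in the other 23 fractions and the pellet. Ryanodine reports only on the pieces it binds, and a channel missing a tenth of its mass would shift by roughly one fraction. A heavily labeled domain could therefore have stayed near the top unnoticed. The evidence for such shedding is narrow, so treat it as something to test.

Run gels across gradients of undigested vesicles and of digests labeled with and without excess ATP, detecting protein and probe. Identify every competable band by N-terminal sequencing or mass spectrometry. Take particular care with the upper fractions, where the calcium pump also binds ATP and a receptor fragment could easily be dismissed as pump.

For each receptor fragment, sum competable signal throughout the gradient, adjusting for how much you loaded. Check that sum across fragments against undigested receptor. Finally, label and trypsinize purified receptor and run it without centrifugation. Labeled bands absent from fraction 17 would point to shedding, though purification may alter the pattern. Name the principal region from these complete totals.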